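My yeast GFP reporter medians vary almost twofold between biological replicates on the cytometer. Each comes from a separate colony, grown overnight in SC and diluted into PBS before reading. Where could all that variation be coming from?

Most likely it's growth phase. Overnights from different colonies exhaust their glucose at different times, which changes promoter activity, cell size and cytosolic pH, and GFP dims as pH falls. Often only some cells acidify, so look for a second, dim peak pulling the median down.

Dilute into fresh SC, allow at least three doublings, and read everything at OD600 around 0.5. Keep time in PBS short and equal, fix the detector settings, and use the same singlet and size gates. If replicates run on different days, check drift with beads.

The other candidate is real clonal variation, from plasmid copy number, tandem integrations or petites. To distinguish these from culture effects, grow three cultures from each of three colonies. If brightness follows the colony, check growth on glycerol and move to a verified single-copy integrant.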